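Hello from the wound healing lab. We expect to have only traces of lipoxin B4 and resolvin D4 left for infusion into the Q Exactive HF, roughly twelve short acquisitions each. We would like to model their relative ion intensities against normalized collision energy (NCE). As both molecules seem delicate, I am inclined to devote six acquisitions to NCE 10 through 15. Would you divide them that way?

I would first test each compound at NCE 10, 14, 18, 20 and 24, using about 15 scans per setting. Below roughly 18, a Q Exactive HF often produces virtually unchanging ion proportions from lipid mediators, so your six acquisitions could buy just one spectrum.

If the lowest three disagree beyond scan noise, keep sampling there. Otherwise, try spending the remainder above where change begins, searching higher if all five match. Across any unchanging range, give the intensities you observed, and apply your model only past its upper end.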